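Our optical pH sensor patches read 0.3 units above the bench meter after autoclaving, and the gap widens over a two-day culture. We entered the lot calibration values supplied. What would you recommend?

I would recalibrate autoclaved patches in your own medium at culture temperature. Supplied lot values describe particular buffer and treatment conditions, and both autoclaving and ionic strength can shift the response. Check first that your patch type is autoclavable, as many are not.

Rule out the reference too. Calibrate the bench meter with fresh buffers and measure samples immediately at culture temperature. Losing CO2 usually raises the bench reading, so it would not explain your offset, but it can confuse the correction.

Soak the patches in medium for several hours, then use a spare from the same autoclave load to record five or six points between about pH 6 and 8. Enter that curve and make a one-point adjustment in each vessel before inoculation.

The widening gap could be a curve error that grows as the culture acidifies, photobleaching, or interference from the culture. To separate these, run two patches in sterile medium at constant pH for two days, reading one at your usual interval and the other only occasionally. If only the frequently read patch drifts, measure every five to ten minutes and exclude light. If both drift, suspect autoclave damage or leaching. If neither does, test spent medium for fluorescence interference and check for biofilm.

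Until it is resolved, correct against daily offline samples. Persistent drift above about 0.1 units calls for pre-sterilised patches or an autoclavable glass electrode, especially if you work below pH 6.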